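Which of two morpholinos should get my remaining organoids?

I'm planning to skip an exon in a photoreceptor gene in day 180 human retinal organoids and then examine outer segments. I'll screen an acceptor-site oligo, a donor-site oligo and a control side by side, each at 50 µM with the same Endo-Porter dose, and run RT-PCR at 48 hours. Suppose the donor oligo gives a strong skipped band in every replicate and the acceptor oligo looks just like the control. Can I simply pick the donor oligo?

Yes, pick the donor oligo.

An early gel can mislead when you are judging an active oligo by how little it has done in a few days at a gentle concentration. In mature retinal organoids, skipping can accumulate for four weeks, as it does with a morpholino against PROM1 exon 4. Someone who sees only a faint early band may abandon a good reagent.

Your scenario contains a direct comparison that answers the question. The donor oligo works with the same tissue, concentration, delivery and timing that leave the acceptor oligo at background. The conditions therefore allow detectable skipping, and you have a clearly stronger candidate. You don't need to prove that the other could never work, and carrying both for a month would use up organoids you need for imaging.

Leave 50 µM behind with the screen, because it is in the range where toxicity rises. Set the acceptor oligo aside and start the outer segment experiment with the donor oligo, at 10 µM plus 6 µM Endo-Porter weekly for four weeks.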